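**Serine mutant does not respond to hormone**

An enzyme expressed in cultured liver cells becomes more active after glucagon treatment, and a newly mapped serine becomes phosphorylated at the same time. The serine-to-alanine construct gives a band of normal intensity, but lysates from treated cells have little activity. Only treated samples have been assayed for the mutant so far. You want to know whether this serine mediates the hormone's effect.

**Possible cause:** The substitution may have disabled the enzyme, which a normal band does not exclude. In phospholipase D1, alanine at Ser-505 reportedly wipes out resting activity, while the bulkier but polar glutamine spares it, making S505Q the useful mutant. This precedent covers just one position, so yours needs its own test.

**Remedy:**

1. Make the glutamine version and express it in parallel with alanine, wild type and empty vector, matching protein levels.
2. Assay untreated cells. The retained fraction is (mutant − vector)/(wild type − vector), which discounts the cells' own enzyme.
3. Select a residue whose fraction is about one, allowing for replicate variation. Discard any near zero. Base the choice solely on these untreated values, and keep alanine if it passes.
4. Test the selected mutant with and without glucagon, recording absolute rates and fold changes. A missing response implicates phosphorylation if the kinase still activates and the mutant's phosphorylation drops.

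**If both fail:** These constructs cannot isolate the hormone's mechanism. If resting activity itself requires the phosphate, any non-phosphorylatable residue should lower it, and this selection rule does not apply.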